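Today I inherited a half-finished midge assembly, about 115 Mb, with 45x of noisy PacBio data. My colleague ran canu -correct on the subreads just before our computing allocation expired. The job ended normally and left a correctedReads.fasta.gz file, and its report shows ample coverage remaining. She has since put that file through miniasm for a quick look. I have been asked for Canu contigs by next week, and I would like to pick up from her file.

Which program corrected these reads? I would worry if it were CONSENT, because using that in place of Canu's correction can shatter an assembly this large, however good the miniasm draft looks. But this file came from Canu itself. Continuing from it is just the normal pipeline run in stages, and repeating correction would gain me nothing.

I will run Canu's trimming on her file, marked as corrected PacBio reads with genomeSize=115m, and assemble the trimmed output. Afterward I will do my routine checks of length, contiguity and base accuracy.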